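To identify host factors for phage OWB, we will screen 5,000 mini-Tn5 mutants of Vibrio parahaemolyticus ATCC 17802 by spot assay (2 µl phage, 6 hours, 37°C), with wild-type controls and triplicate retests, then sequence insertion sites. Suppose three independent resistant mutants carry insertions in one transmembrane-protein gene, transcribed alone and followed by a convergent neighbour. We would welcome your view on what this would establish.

The main thing to weigh is whether the insertions cause the resistance or merely accompany it. Spontaneous phage resistance is common enough that one mutant could carry an unrelated change, and retesting would reproduce its phenotype faithfully. However, your 5,000 mutants amount to roughly one insertion per gene. For three independent resistant isolates to have unrelated causative mutations and also happen to carry insertions in the same gene would be a remarkable coincidence. Distinct insertion coordinates will confirm that they are not siblings.

Polarity is the other usual concern with mini-Tn5, since an insertion can silence downstream genes in an operon. Here the gene is transcribed alone and its downstream neighbour points towards it, so there is no cotranscribed gene to lose. Antisense transcription from the transposon into that neighbour is conceivable, but it would have to suppress the neighbour strongly in all three mutants, and that neighbour would itself have to be needed by the phage. Loss of the interrupted gene is much the simpler explanation.

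The spot assay does limit what you can say about mechanism. A lawn can fail to clear because the phage cannot adsorb, deliver its DNA, replicate or lyse the cells efficiently. A membrane protein could act at several of those steps, or be needed to assemble another surface structure that the phage recognises.

This result would be strong genetic evidence that the gene is a host factor required for normal OWB susceptibility in ATCC 17802 under your conditions. Restoring sensitivity with an intact copy would be the formal confirmation, and I would expect that to work. The protein would be a candidate receptor, with adsorption and binding assays needed to establish that role. A screen of this depth will also miss many genes, so it would not show that this is the only host factor.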